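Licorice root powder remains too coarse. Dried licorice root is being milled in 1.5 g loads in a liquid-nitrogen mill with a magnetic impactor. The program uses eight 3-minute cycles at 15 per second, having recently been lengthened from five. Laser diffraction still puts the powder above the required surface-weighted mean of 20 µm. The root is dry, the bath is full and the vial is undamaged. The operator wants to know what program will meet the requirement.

**Likely cause.** The rate may be too high. In this type of mill, particles can get smaller as the rate rises and then larger again, ending up roughly twice their best size. Each blow may weaken when the field switches before the impactor finishes traveling, though this has not been demonstrated. Stop adding cycles, because they tend to achieve little at such a setting and can eventually make the powder coarser.

**Remedy.** Lower the rate first, and revisit the time afterward.

1. Load 1.5 g of unmilled root. Chill it for 5 minutes and grind at 10 per second for four 3-minute cycles, cooling for 1 minute between them.
2. Treat three more loads identically at 8, 12 and 15 per second. Do not skip the nearby values, since a small miss can leave particles about half again as large.
3. Obtain D[3,2] = 1/Σ(vᵢ/dᵢ) for each powder, using volume fractions vᵢ that sum to one and their corresponding diameters dᵢ. Take the rate with the lowest result, checking that D90, the 90th-percentile size, is also acceptable.
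4. Stay at that rate and try four cycles of 1, 2, 3, 4 and 5 minutes each on separate loads. Save the shortest program that reaches the size plateau.
5. Grind new loads at the preferred rate and the settings just above and below it. Remeasuring one powder does not show that the milling is reproducible.

**If there is no root to spare.** Try 10 per second for four 4-minute cycles, and measure the product before accepting it.

**If the powder is still too coarse.** A preliminary roast at 180 °C for 15 minutes can cut size by around half, but 18 minutes or longer risks scorching and losing part of that improvement. Omit it whenever original color, solubility or composition matters.

**Limits.** These values have little validation across roots or instruments and are not meant for ball or rotor mills. Redo the rate check after any change of material, mass or vial.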